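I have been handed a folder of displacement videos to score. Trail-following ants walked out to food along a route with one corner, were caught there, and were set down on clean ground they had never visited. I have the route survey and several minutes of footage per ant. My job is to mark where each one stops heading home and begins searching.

The corner matters. If I stop at the first sharp turn, I might discard the next leg of the route, which ants can take up with no pheromone or recognisable view. I'll measure headings from each turning point, check for clustering with a Rayleigh test, and see whether the mean's 95% confidence interval contains the next leg's inbound bearing. A match suggests retracing, while scatter fits search. I won't reject short runs, because 40–80% of the distance to the corner can be enough. With evidence from only one species, I need to test this before assuming it.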